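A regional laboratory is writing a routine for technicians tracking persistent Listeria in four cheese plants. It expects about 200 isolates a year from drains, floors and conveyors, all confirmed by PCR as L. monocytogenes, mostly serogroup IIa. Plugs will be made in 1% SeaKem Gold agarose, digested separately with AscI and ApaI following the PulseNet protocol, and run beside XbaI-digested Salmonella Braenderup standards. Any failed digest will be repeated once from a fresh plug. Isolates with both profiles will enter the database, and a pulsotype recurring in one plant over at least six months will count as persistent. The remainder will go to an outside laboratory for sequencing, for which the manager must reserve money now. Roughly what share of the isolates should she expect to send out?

We send out only isolates that still lack a profile after two attempts, so we need to separate occasional handling failures from failures built into a strain.

Let's take handling first. Too few cells give faint bands, while too many lyse poorly and digest incompletely. Too little enzyme leaves partial digests, while a large excess can cause stray cutting. The PulseNet protocol was tuned for this species and these enzymes, so we should be well within the working range. A fresh plug should rescue most slips, and the Braenderup standards help us recognise a bad gel.

A strain whose DNA resists cutting would be different, because the repeat would fail too. Both recognition sites consist entirely of G and C, so cytosine methylation could block them, and some Listeria do carry such methylases. However, the modification must overlap the site, and occasional overlap would usually alter the pattern without abolishing it. Both enzymes routinely type serogroup IIa, and nothing about these plants points to a resistant lineage. DNA degradation during electrophoresis can also recur within a strain, but it is not a common obstacle in L. monocytogenes. Other Listeria species and misidentified organisms are largely excluded by the PCR confirmation.

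We should also remember that these 200 isolates are not independent. If an untypeable clone happened to inhabit one plant, we could collect it repeatedly and exceed the estimate considerably. That makes the yearly total less predictable, but gives us no reason to forecast that such a clone is present. The six-month rule affects only how we classify typed isolates, so it adds nothing to the shipment.

She should expect to send about 1 to 2%, or two to four isolates a year. That is a judgement from the method's usual performance, and I am fairly confident the share will stay below 5% once the technicians are practised. Reserving money for ten isolates gives her a sensible margin.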